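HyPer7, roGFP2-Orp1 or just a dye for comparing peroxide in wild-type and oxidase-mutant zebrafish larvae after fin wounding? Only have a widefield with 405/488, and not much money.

I'd use HyPer7, injected as mRNA. It suits your 405/488 excitation, is sensitive enough for wound peroxide, and is largely pH insensitive. It's also cheap once you have the plasmid and a transcription kit, and you can inject both genotypes without crossing in a transgene.

1. Inject about 100 to 200 pg of capped mRNA at the one-cell stage, ideally into a heterozygous incross so you can image blind and genotype afterwards. Work at 2 days, since expression fades after that.
2. Anaesthetise in tricaine, mount in 1% low-melting agarose with the tail free, take a baseline, and cut the fin tip at a consistent position.
3. Excite sequentially at 405 and 488 nm, collecting both at about 510 to 550 nm. Check your filter cube first, because a standard DAPI cube collects the wrong emission. Image at 10x or 20x every minute or two for an hour, with low light and fixed settings. Expect a peak around 20 minutes.
4. Subtract background from each channel, calculate 488/405, and plot the change from baseline against distance from the wound. Start with 10 to 15 larvae per genotype across three clutches.
5. Include uninjected larvae for autofluorescence, unwounded larvae for drift, and about 1 mM peroxide at the end to show that the sensor responds in both genotypes. DPI-treated wild types make a useful low-signal control.

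roGFP2-Orp1 works with the same optics, using the inverse ratio, but is less sensitive. I'd choose it only if a neighbouring lab already has the fish.

A dye is better if you can't inject or need older larvae. Pentafluorobenzenesulfonyl fluorescein has been used for fin wounds, but it's irreversible and depends on uptake, so treat it as an endpoint comparison. I'd skip DCFH-DA, which is nonspecific and oxidises under illumination.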